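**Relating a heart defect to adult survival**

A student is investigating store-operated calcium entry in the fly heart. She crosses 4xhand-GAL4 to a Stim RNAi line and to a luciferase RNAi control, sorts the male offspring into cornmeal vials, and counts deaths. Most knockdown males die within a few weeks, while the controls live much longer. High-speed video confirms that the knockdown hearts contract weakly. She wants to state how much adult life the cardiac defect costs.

The detail that catches a specialist's eye is the hand enhancer in the driver. Unlike tinman, hand is also active in the wing hearts, small pumps that move hemolymph through the wings. Stim knockdown with this driver produces blistered or torn wings, which may catch on food and vial walls. The luciferase controls have normal wings and escape this hazard. A comparison of intact flies can therefore overstate the cardiac deficit about 2.5-fold.

The remedy is to make both genotypes wingless from the start.

1. Collect flies on the day they eclose and call it day zero. Knockdown flies may emerge about a day late.
2. Separate the sexes and tally wing damage. Keep affected flies, because choosing only normal ones could select for weak knockdown.
3. **On that same day, remove both wings from all flies in the main comparison, controls included.** Cut near the hinge with spring scissors under brief, matched CO₂, avoiding the thorax, legs and halteres.
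4. Set up parallel winged groups with otherwise identical handling.
5. After recovery, keep up to ten flies per vial at 25 °C. Every three days, renew the food and record dead and stuck flies.
6. Use three or more independent cohorts of about 30 per genotype, adding more if pilots are variable.
7. Within each cohort, subtract the wingless knockdown Kaplan–Meier median from the wingless control median. The amount by which the winged deficit exceeds this estimates the wing contribution.

Next, repeat the knockdown with tinC-GAL4, which spares the wings and should give a deficit near the wingless one. Compare contractility too. If the driver with the milder heart defect kills sooner, suspect a noncardiac cause.

Wing heart failure and trapping are likely but unproven explanations, and the size of the inflation rests on limited evidence in males. Measure it for each gene. Clipping also leaves effects in other driver-expressing tissues possible, and it is unsuitable when flight or courtship matters.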